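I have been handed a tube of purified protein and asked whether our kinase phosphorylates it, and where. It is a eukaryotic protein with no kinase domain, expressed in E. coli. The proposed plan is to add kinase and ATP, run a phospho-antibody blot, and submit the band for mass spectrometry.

First I need to know what is already on it. Bacterial kinases can phosphorylate serine, threonine and tyrosine, and neither readout distinguishes their work from ours. Phosphatase might leave some behind, so pretreatment cannot guarantee a blank. How common this is remains unclear, so I will blot and map untreated protein from this very tube alongside the reaction. I will divide each unsaturated signal by substrate amount and subtract the no-kinase value. Only reproducible gains requiring ATP and active kinase will count, and only sites that appear or increase.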